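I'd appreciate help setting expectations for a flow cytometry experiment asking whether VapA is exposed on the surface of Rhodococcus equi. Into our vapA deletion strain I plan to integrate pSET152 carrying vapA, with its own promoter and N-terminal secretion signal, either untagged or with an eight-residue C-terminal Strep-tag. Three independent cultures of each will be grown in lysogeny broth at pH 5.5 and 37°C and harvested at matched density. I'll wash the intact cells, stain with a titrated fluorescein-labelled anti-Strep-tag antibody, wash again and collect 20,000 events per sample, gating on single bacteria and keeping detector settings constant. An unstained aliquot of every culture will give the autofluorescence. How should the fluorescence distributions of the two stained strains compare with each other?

The tag sits at the C-terminus, next to VapA's folded beta-barrel, so it is worth asking whether it could disturb folding or delivery to the surface. To change your result, it would have to prevent export or surface retention, or end up buried. That is unlikely for eight residues added to the end of an intact domain. Export is directed by the signal at the opposite end, and cleavage of that signal leaves the tag attached. Your native promoter, at pH 5.5 and 37°C, should also give strong expression.

The stained tagged strain should therefore be shifted clearly towards higher fluorescein fluorescence in all three cultures. Its distribution may be broad and overlap the control, since cells vary in size and expression. The untagged strain makes VapA but lacks the epitope, so it should sit at or slightly above its unstained autofluorescence. Compare the median fluorescence of the strains, treating each culture as one replicate. Because antibodies cannot cross the intact envelope, that shift indicates that VapA is exposed on the surface.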